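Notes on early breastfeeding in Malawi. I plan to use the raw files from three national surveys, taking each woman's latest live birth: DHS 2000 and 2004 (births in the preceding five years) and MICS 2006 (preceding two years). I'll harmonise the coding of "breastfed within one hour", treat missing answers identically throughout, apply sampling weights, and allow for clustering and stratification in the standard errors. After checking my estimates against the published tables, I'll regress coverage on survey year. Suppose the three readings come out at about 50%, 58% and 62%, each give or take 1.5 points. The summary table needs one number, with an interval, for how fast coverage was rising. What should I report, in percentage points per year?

If I regress 50, 58 and 62 on 2000, 2004 and 2006, I get exactly 2.0 points per year. But breastfeeding starts at birth, so I need to ask when these births happened. Latest births within a five-year window skew recent, averaging roughly two years before interview, whereas those within a two-year window average about one year. My readings therefore describe approximately 1998, 2002 and 2005.

That spreads the 12-point rise over seven years instead of six, and the slope falls to about 1.7. The direction is safe, but is the difference big enough to matter? If the 1.5 points are 95% margins, the slope's margin is about 0.3, so the dating error is about as large as the whole margin. Matching the published tables would not reveal it, since they use the same unequal windows.

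I also wonder about memory and selection. Mothers in the DHS are recalling older births, and the longer window includes more women with long birth intervals. Erasing the rise would take a differential bias of about 12 points, which seems implausible, especially as the two DHS rounds show an eight-point gain with identical windows. A bias of a point or two is possible and would shift the slope by roughly 0.1 to 0.3. Since I have the raw files, I can largely remove both problems by restricting every survey to latest births in the preceding 24 months and regressing on each sample's weighted mean birth date.

On the present figures, I would report about 1.7 percentage points per year, with a rough 95% interval of 1.4 to 2.0, for births from about 1998 to 2005. If 1.5 is a standard error, that widens to about 1.1 to 2.3. For the final table I'll use the common-window refit, taking its interval from the survey variances, since three nearly collinear points would give misleadingly small residuals.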